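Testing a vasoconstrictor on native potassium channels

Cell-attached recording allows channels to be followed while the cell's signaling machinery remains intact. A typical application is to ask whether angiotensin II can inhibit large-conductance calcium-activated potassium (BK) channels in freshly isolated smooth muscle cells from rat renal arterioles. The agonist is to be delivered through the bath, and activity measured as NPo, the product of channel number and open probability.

The outcome depends on whether calcium is already high. Applied alone, angiotensin II raises cytosolic calcium but has no detectable effect on NPo, either at rest or in patches depolarized in high potassium. The calcium ionophore ionomycin increases resting activity about tenfold, and angiotensin II then abolishes roughly nine-tenths of that raised activity.

Work at room temperature in physiological saline containing 1.8 mM calcium, with about 145 mM KCl in the pipette and a pipette potential of 0 mV.

1. Measure resting NPo.
2. Introduce 1 µM ionomycin and measure NPo on the resulting plateau.
3. Keeping ionomycin present, apply 100 nM angiotensin II and measure again.
4. Compute 1 − NPo(both agents)/NPo(ionomycin only).
5. Compare with cells given vehicle at the same stage, which reveal any decline due to time.

Ionomycin takes calcium above the agonist's own peak and might thereby create or enlarge the inhibition, so the result does not establish an effect at physiological calcium. Adopt this sequence as the default for the preparation, and state the finding as inhibition at high calcium.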